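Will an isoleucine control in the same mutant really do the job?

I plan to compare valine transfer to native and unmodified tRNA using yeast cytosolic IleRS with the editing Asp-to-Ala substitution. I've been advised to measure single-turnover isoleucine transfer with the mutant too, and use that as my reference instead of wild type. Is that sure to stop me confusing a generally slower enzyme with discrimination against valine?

Yes. Any slowing shared by both amino acids cancels when both rates come from the same mutant. You measure that mutant's preference directly, while wild type's preference is inferred.

The yeast mutant does charge isoleucine three- to fourfold more slowly at steady state, but that doesn't give you its transfer rate. Transfer does slow in a eukaryote-like bacterial counterpart, so don't borrow wild-type values either. The yeast mutant transfers isoleucine and valine at similar rates, and your experiment will test whether modifications matter. Measure both on each tRNA and compare the two ratios.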